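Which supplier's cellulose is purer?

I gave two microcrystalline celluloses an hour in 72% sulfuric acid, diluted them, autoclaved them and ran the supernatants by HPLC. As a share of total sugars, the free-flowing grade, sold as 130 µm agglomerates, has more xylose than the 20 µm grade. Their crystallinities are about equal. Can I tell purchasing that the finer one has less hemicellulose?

Best answer: Swelling for an hour and dividing by total sugars assumes everything dissolved. Some agglomerated grades don't, even at ordinary crystallinity, and the missing glucose inflates xylose's share. Look for a pellet and recalculate against dry sample weight. Then ball-mill the coarse product, dry it, and compare one-hour and four-hour swells at room temperature. If glucose climbs while xylose and mannose hold, use the longer one. Do make that comparison, as four hours is only a lightly tested starting point, and report whatever remains unrecovered, possibly several percent.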